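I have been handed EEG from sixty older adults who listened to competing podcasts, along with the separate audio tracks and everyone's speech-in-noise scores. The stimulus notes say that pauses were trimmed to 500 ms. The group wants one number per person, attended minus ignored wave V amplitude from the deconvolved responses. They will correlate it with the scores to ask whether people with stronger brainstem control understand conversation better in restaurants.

The correlation only answers their question if my number reflects the brainstem. Those trimmed pauses still evoke cortical offset and onset responses that change with attention, and deconvolution will spread them into a slow shift beneath wave V. People with stronger cortical attention effects might also score better, so I could get a convincing correlation with no brainstem modulation at all.

I will therefore mark silences over 490 ms in both tracks and zero the filtered EEG wherever either has one. The samples stay in place, and both deconvolutions get the same masked data. I will log the fraction zeroed per person, since heavy masking can reduce amplitudes.

I also need the playlists. Each passage must have been both attended and ignored, with order counterbalanced. If only the hosts were balanced, my subtraction includes differences between episodes, which masking cannot repair.

The shift is not well characterized, so I will examine each person's negative lags before and after masking. Only when baselines agree will I subtract the 4–9 ms peaks and run the correlation.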